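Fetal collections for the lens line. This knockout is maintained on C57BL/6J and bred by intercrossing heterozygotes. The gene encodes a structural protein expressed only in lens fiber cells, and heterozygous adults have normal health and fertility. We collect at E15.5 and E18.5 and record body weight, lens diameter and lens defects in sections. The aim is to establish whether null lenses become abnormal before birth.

Use wild-type littermates as the controls. They can mislead when a gene acts in the mother, uterus or placenta, for example by controlling hormone exposure, because the whole litter may then be affected. Such lines need concurrent wild-type × wild-type matings. This protein is confined to the lens and has no plausible route to the shared pregnancy environment, so the ordinary intercross is sufficient.

1. Set up timed heterozygous matings for both ages, and record plug dates. Lenses grow quickly, so errors in age add noise.

2. Choose litter numbers from pilot variation in lens diameter. Expect about a quarter of fetuses to be null and a quarter wild type, and allow for some litters lacking one or the other.

3. Collect at a consistent time of day. Record litter size and each fetus's weight, and take tissue to determine genotype and sex. These records help separate lens effects from ordinary differences in size.

4. Fix and section littermates together, and measure through the center of each lens. Uneven shrinkage and off-center cuts can both imitate a small lens.

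5. Measure and score under coded labels, so that expectations cannot influence borderline calls. Average the two lens diameters for each fetus, because its eyes are not independent.

6. Analyze each age separately, fitting genotype, sex and litter size with litter as a random effect. Keep heterozygotes as their own group, since one lost copy may affect the lens.

7. Plot lens diameter and defects against body weight, and check whether defects seen at E15.5 are also present at E18.5. This helps distinguish slow development from lasting damage.

8. Report null minus wild-type littermate, with its confidence interval, as the effect of the knockout. Siblings share a dam, a conception time and a processing batch, which makes this comparison precise without breeding additional animals.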